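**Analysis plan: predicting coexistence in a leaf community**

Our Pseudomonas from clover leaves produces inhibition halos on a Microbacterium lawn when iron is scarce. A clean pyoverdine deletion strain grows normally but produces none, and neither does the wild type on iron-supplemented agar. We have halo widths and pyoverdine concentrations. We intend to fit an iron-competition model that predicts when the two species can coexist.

We will first test whether pure pyoverdine, at the concentration found around colonies, reproduces the halo. Purity will be checked by HPLC, and doses above and below that concentration will go onto the original lawn and agar beside iron-saturated and solvent controls.

This comes before fitting because both existing treatments disable one pathway, on which other inhibitory products could depend. A model could fit our halos well while assigning another molecule's effect to iron competition, and then fail in new conditions.

Second, we will look for production without antagonism. We will measure both in several low-iron media, comparing extracts on identical agar, and check any inactive mutants for retained pyoverdine.

Third, we will fractionate wild-type and deletion cultures in parallel and assay all fractions, including the aqueous and most hydrophobic ones.

We will fit the iron-competition model if realistic doses match the halo, activity purifies with pyoverdine and iron loading removes it. Otherwise, we will include an unidentified inhibitor and make no coexistence predictions from pyoverdine concentration alone.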